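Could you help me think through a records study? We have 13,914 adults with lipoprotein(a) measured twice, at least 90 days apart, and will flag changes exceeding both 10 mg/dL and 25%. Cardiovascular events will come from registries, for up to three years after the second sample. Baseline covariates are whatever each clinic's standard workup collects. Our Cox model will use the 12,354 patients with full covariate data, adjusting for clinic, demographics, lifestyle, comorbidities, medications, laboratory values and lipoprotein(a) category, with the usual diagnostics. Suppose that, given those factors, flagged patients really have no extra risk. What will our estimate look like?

Let's start with who drops out. We lose 1,560 of 13,914 patients, about 11%, and we should ask whether that could manufacture an association. Being unrepresentative is not enough. Within the factors we adjust for, exclusion would have to depend on subsequent risk, and do so differently in flagged and unflagged patients.

Here the gaps arise mainly from what each clinic routinely collects. That is settled before follow-up, and clinic is in our model. Registries also capture events regardless of how complete the workup was. To size the problem, suppose we lost 11% of patients in every group, except flagged patients heading for an event, of whom we lost none. Even that contrived pattern would give a ratio of only about 1/0.89, or 1.12. Routine workup differences should produce far less.

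Now we can set that beside sampling noise. As rough assumptions, let 5–10% have an event, giving about 600–1,200 events, and let 20% be flagged. With 900 events, the standard error of the log hazard ratio is about one over the square root of 900 × 0.2 × 0.8, or 0.08. Correlation with the covariates will raise it a little. Dropping the incomplete records widens it by only about 6%, and we still have enough events to support a few dozen model terms.

So we should expect an adjusted hazard ratio close to 1. On those assumptions, it would usually land between about 0.85 and 1.18, with a 95% interval that includes 1 about 19 times in 20. The crude ratio could well be higher if flagged patients are sicker or have higher lipoprotein(a), but adjustment should remove that under your premise. Using complete cases costs us a little precision and should not create a spurious effect.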